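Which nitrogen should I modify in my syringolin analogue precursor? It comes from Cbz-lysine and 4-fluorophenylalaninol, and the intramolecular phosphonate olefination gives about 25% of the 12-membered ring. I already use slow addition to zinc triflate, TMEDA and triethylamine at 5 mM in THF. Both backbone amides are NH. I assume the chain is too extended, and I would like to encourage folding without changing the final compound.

Choose the ε-nitrogen of lysine, the one carrying the phosphonoacetyl group, and give it a 2,4-dimethoxybenzyl (Dmb) substituent. With simple alkyl or benzylic side chains, closure yields around 80% are a reasonable hope.

Folding arguments alone would send you to the central amide. However, its nitrogen is attached to the aldehyde's α-carbon, and Dmb there can shut the reaction down. Hindrance presumably outweighs any improvement in shape, though this has not been established across many substrates. Don't scout with N-methyl, whose small effect predicts Dmb poorly.

Go back to Nα-Cbz-lysine and treat it with 1.3 equivalents of 2,4-dimethoxybenzaldehyde, acetic acid and NaBH₃CN (methanol, 40 °C, overnight). Next, acylate the resulting secondary amine using 2 equivalents of diethylphosphonoacetyl imidazolide and Na₂CO₃ in aqueous dioxane. Couple your amino alcohol, oxidize, and keep your existing cyclization conditions.

On the first small run, look for aldehyde consumption, the monomer mass and a vinyl coupling near 15 Hz. Afterwards, TFA/thioanisole (9:1, 50 °C, four hours) removes both Dmb and Cbz, leaving the core you originally wanted.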